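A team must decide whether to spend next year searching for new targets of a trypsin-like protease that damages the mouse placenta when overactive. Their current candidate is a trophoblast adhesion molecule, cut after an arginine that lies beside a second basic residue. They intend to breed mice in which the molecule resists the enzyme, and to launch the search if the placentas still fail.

Which allele best supports this decision? They should convert only the P1 arginine, preceding the cut, to glutamine. Altering its neighbor too may barely improve resistance yet destroy function, so placentas would fail and trigger a needless search.

Would normal expression, localization and dimerization validate it? No, a nearly null protein can pass all three. Even the single change, a default drawn from one protein, needs testing in animals.

What would validate it? They should compare survival, histology and placental transport in otherwise normal homozygotes, wild types and both knockouts. Mirroring substrate loss invalidates the rescue test, while mirroring protease loss suggests that ordinary cleavage is necessary.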